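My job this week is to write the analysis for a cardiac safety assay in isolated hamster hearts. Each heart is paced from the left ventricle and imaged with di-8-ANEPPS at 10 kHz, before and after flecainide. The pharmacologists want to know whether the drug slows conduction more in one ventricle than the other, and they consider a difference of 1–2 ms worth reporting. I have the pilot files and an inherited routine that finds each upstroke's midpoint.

An optical upstroke sums light from some depth of tissue, so it can contain more than one wavefront. Over the thin right ventricle of a mouse paced from the left, a quick rise is often followed by a slower one, probably from the septum. The signal ends up taller and its midpoint comes roughly 2 ms late. That is as large as the effect we want to report. The figure is weakly established even in mice, so for hamsters it tells me what to check and gives me nothing to subtract.

Using each heart as its own control may not cancel the error, since the drug could change the interval between wall and septal activation. I will therefore run these steps separately for baseline and drug.

1. I will keep the full 10 kHz resolution, which together with the fast dye lets me see separate phases.
2. I will classify barely filtered traces as rising uniformly, starting with a slow foot, or ending with a slow phase, and map the result. Slow endings that coincide with late activation are my main warning.
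3. I will time all pixels by their largest Savitzky–Golay derivative, widening the window only until the peak is stable and confirming that it belongs to the initial fast component.
4. I will map midpoint time minus derivative time and calculate delays, velocities and the drug effect both ways. If the right-sided effect shrinks, it depends on the criterion. Derivative timing can itself leave about half the error.
5. I will request simultaneous unipolar recordings from both ventricles. Averaging the optical times around each electrode and subtracting the time of its steepest downstroke gives the error. I will tabulate that by region and shape to avoid diluting it, and uniform rises should sit near zero.

The report will carry both timings. An extra 1–2 ms in two-phase right ventricular traces will not count as selective slowing without electrical confirmation.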